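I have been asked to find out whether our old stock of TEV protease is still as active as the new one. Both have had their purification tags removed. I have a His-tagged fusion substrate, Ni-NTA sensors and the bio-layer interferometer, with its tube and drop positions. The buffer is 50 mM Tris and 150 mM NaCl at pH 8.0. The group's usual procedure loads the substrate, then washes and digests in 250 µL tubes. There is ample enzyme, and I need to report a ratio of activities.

Before I start, could anything besides cutting make the signal fall? I know that near pH 5.5 a His tag binds Ni-NTA weakly enough for intact substrate to leach into a tube and pass for cleavage. Under those conditions I would do the final wash and the reaction in 4 µL drops, where net loss essentially stops.

My buffer is at pH 8.0, though. The histidines are essentially unprotonated and bind nickel well, and the recipe has no chelator or imidazole. Acid-driven leaching does not apply, so I will follow the usual tube procedure. Tubes also spare me any worry about evaporation.

1. I will dilute both stocks to the same protein concentration in the reaction buffer and use that buffer for every wash, with shaking at 2200 rpm.
2. I will record 30 seconds of baseline in a tube.
3. I will load the substrate to saturation, trying 14 µM for 60 seconds, and aim for the same height on every sensor.
4. I will wash for 60 seconds in a 250 µL tube, then for 30 seconds in a fresh one.
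5. I will move the sensor into 250 µL of protease and record the decline.
6. I will fit the early linear portion, starting with about 2 to 10 seconds and extending it if the reaction is slow and the trace stays straight. The rate is −Δsignal/Δtime in nm/s, less the blank rate.

The blanks will be buffer alone and inactivated enzyme, also in tubes, which will account for any slight ordinary drift. A few dilutions of each stock will show me where rate scales with concentration. Within that range, I will divide the old stock's rate by the new stock's rate, using replicate runs.

I should not expect the trace to return to zero, because the tagged piece stays on the sensor. The ratio is all I need to report. Anyone wanting Km or kcat would need a solution assay.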